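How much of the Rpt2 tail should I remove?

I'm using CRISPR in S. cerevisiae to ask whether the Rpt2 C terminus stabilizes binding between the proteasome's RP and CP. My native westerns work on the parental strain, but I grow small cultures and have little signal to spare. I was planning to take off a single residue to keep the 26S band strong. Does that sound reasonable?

Delete the last three residues, meaning the full HbYX motif. That strain is viable and still has enough 26S to assay, so yield is no reason to go gentler. Your proposed allele risks a false negative. Single-residue truncations expose the roles of Rpt3 and Rpt5, but the same edit in Rpt2 produces no detectable dissociation in the following test.

Prepare parent and mutant lysates with 1 mM ATP plus 5 mM magnesium chloride. Split each and add purified Nas6 to 0, 0.1 or 1 µM. This chaperone selectively dissociates proteasomes with a weak interface, which might otherwise look fine. On your RP and CP westerns, a positive is a fading doubly capped band accompanied by extra free RP, compared with no addition.

Even the full Rpt2 deletion responds less than the other two tails, so you may need more Nas6. The parent can take 10 µM. Pretreating with ATPγS should block a real effect, and Rpn14 makes a good inactive control. Skip Hsm3, which disrupts wild type too.

The effect on affinity hasn't been measured for Rpt2 in this work, so report your result qualitatively.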